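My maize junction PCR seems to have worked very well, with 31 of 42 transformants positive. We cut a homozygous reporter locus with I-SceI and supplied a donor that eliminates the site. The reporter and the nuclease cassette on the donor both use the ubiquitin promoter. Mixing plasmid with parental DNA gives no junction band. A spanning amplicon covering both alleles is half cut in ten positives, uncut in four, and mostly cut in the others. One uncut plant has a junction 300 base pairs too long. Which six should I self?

Self all four uncut plants, including the one with the long junction, and add two half-cut plants.

Your mixing control tests for artifacts made during PCR. Inside a plant, however, donor copies can recombine, place their ubiquitin promoter beside the replacement sequence, and integrate randomly. That junction is real DNA, so the control misses it. Add some mutated leaf tissue and you have a convincing false heterozygote. Check whether your outer primer binds the nuclease cassette.

An uncut amplicon suggests that I-SceI acted early and strongly, perhaps replacing one allele and mutating the other. The extra 300 base pairs could be donor joined to donor, but could equally belong to a targeted event sealed by end joining on that side.

This preference rests on few events, and two simple mutations also resist cutting. Test about twelve offspring per plant, looking for a retained junction, no original allele, and a purely donor-derived spanning product. Then examine both ends by blotting and long-range PCR.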